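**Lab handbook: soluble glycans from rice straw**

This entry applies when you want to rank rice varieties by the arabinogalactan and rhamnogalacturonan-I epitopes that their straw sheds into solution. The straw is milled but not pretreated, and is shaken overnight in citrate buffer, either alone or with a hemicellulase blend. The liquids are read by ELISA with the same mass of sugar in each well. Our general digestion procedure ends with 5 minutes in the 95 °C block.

1. **Keep buffer-only extracts out of the block.** Such heating takes away much of both signals from the liquid of un-pretreated corn stover and switchgrass incubated without enzyme. Rice straw in citrate may well respond likewise. If the glycans are bound to proteins that precipitate when hot, they would be discarded with the pellet.

2. **Run paired tubes before starting the variety panel.** Prepare duplicate incubations with the blend and without it. Put half at 95 °C for 5 minutes and half on ice for 5 minutes. Digests need their own pairs because their response could differ from that of the extracts. Simply heating controls to match digests leaves nothing against which to see a loss.

3. **Spin cold, collect the liquids and freeze them.** This removes the straw and lets you store the unheated samples until the assay.

4. **Compare each pair at equal sugar.** Use one antibody to arabinogalactan and one to rhamnogalacturonan-I, since these are the signals at risk.

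5. **If the heated digests are weaker, check for interference by live enzyme.** Add the blend at its working concentration to a clarified control just before coating, and run the same control without it alongside. Ice is only a provisional substitute for heat, as the enzymes stay intact and have a chance to act while the plate dries. If either signal shifts, do not rank varieties from chilled digests.

6. **Give digests and their controls identical handling.** Otherwise a difference in processing could be mistaken for enzyme action.

7. **Fix the procedure for the whole panel.** Use the block for digests if the heated and unheated tubes agree. If heat costs signal and step 5 shows no shift, put every variety through ice, a cold spin and the freezer.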